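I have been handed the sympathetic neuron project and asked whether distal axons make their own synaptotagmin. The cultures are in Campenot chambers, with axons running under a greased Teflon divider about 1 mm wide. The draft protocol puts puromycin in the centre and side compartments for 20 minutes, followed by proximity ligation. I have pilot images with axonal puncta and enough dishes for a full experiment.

A millimetre feels safe, but 1,000 µm in 1,200 seconds is about 0.8 µm/s. Vesicles move that fast. In microfluidic devices, puromycin given just to cell bodies can produce axonal signal within minutes, and Teflon won't stop traffic inside an axon either. That effect is little studied and unexplained, so I need my own measurement.

Would inhibiting the whole dish help? No, it would silence both possible sources.

The key change is to put puromycin only in the side compartments, with their fluid level lower, and fix at once. That gives axonal density A. I'll image the centre too, since labelled cell bodies would mean isolation failed.

Sister dishes get the same pulse in the centre only, with levels reversed. Their cell bodies should light up, and their axons give crossover, S. Inhibiting axons before an axonal pulse gives background, B. A day of axonal siRNA will check specificity.

I'll count puncta per tubulin area at matched distances across several platings. I need A above B with blank cell bodies, and ideally A above S. The pilot leaves origin open.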